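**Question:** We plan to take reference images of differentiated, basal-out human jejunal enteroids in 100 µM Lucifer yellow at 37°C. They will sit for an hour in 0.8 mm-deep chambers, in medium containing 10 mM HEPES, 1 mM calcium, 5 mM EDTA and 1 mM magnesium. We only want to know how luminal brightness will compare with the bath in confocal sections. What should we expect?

**Best answer:** Most people would worry that the medium's calcium and magnesium will use up the chelator, but 5 mM comfortably exceeds their combined 2 mM.

A subtler issue is that you are reading the contents of an enclosed space, which depend on exit as well as entry. Intact enteroids of this type can become bright without leaking, probably because BCRP pumps dye into a lumen it cannot leave. Reports are mixed, so anyone grading intact barriers should check for this and, if it occurs, measure retention of preloaded dye followed by release with EDTA.

Concentrating the dye requires sealed junctions, however, and your EDTA will open them. The pumps may well keep working, but whatever they deliver can diffuse back out.

Expect lumens about as bright as their surroundings. Take the images as planned and divide each luminal intensity by that of the adjacent bath, which should give a ratio near one.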